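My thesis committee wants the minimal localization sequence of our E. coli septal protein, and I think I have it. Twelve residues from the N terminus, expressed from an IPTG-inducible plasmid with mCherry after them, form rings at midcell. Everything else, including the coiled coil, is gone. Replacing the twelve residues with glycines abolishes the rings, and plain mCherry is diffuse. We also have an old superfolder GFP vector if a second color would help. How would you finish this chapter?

Use the GFP, but sequence it first. Original superfolder GFP has valine at 206, and you need lysine or arginine there to make it strictly monomeric. That fusion is your key experiment, because mCherry can apparently self-associate enough to stand in for a coiled coil. Your diffuse controls cannot exclude this, as both lack the binding sequence. How often it happens is unknown, and direct evidence is scant.

Build the monomeric fusion and two dimerizing counterparts, carrying alanine 206 or N149Y, all C-terminally tagged through your current linker. Add the three free tags and a full-length fusion to monomeric GFP. Adjust IPTG until blots show similar amounts of intact protein. Then determine what fraction of fluorescent cells have rings, scoring roughly 100 per culture in three cultures.

Rings with monomeric GFP show that no added dimerizer is required. Rings confined to the dimerizing fusions, with free tags diffuse, mean the peptide is sufficient when dimerized, which you should check by leucine-zipper rescue. Rings unique to mCherry indicate unexplained tag dependence. Until then, leave the dimerization requirement open.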